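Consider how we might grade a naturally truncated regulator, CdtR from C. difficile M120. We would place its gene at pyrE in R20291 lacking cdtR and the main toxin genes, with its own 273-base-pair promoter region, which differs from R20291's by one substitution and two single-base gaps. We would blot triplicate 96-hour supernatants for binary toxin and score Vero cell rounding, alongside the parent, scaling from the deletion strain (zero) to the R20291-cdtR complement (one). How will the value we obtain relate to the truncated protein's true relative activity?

We notice that the M120 gene brings its own promoter, so a blank blot could in principle reflect a failure of transcription. For that to mislead us, two things must both hold: the three small changes must nearly silence the promoter, and the truncated protein must have activity to conceal. Most single-base changes in a 273-base-pair region miss the critical elements, and even a gap between the −35 and −10 boxes usually adjusts strength without abolishing it. More decisively, CdtR binds DNA through its C-terminal domain, which is what an early stop removes. Making more or less of a regulator that cannot bind its target will not change the output.

We therefore expect our value to reflect the protein's true activity, with both close to zero. The M120 complement should resemble the deletion strain, with little or no binary toxin on the blot and only background Vero cell rounding, while the R20291 complement should resemble the parent. We would grade the truncated CdtR as non-functional within the sensitivity of these assays.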